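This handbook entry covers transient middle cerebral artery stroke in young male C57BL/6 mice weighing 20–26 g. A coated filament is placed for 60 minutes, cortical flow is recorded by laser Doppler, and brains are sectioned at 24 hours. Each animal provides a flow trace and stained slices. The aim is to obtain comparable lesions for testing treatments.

**Keep the common carotid open.** Closing it is the customary way to deepen ischemia, but about half of these mice lack a basilar connection to the posterior cerebral artery (PCA). Even brief closure can add hippocampal and thalamic infarcts, roughly doubling lesion volume.

Work under approved anesthesia and analgesia.

1. Select a 0.23 mm filament with a 1.5 mm coating. Longer coatings can obstruct the PCA despite an open carotid.
2. Loop a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally for access.
3. Ligate and divide the occipital artery. Retract the posterior digastric belly laterally to expose the pterygopalatine artery while avoiding nerves.
4. Ligate the external carotid twice distally and divide between the ties. Entry through the common carotid is quicker but sacrifices the flow you need.
5. Place a releasable pterygopalatine tie. Otherwise, collateral flow leaves ischemia incomplete and infarcts variable.
6. Tension sutures on the stump to control bleeding, insert the filament, and advance until flow falls sharply. Expect a drop exceeding 80%. If it is smaller, check filament position and the tie.
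7. Secure the filament at the stump. Leave the common and internal carotids untied and unclipped to supply the PCA.
8. After 60 minutes, withdraw the filament, close the stump, and release the pterygopalatine tie to restore flow.
9. Inspect posterior sections, because cortical Doppler cannot exclude PCA ischemia. If the hippocampus or thalamus is infarcted, review coating length and carotid patency.
10. Correct for edema: infarct percentage = 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Expect about a quarter of the hemisphere.

Supporting evidence is limited, and laboratories report mixed results. Run a pilot to check lesion territory and set group sizes. Revalidate for females or other strains, sizes, durations, or endpoints.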